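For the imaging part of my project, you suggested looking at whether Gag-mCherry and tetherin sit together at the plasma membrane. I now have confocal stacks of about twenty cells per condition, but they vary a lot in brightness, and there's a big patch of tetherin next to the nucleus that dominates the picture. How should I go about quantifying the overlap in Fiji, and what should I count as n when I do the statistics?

Measure overlap only in a band around the cell edge, one cell at a time, and count independent experiments as n. The perinuclear patch is probably the normal Golgi and endosomal pool of tetherin, so it's reasonable to exclude it.

1. Work on the raw images, dropping cells with saturated membrane pixels. Choose planes by a fixed rule, such as three around the cell's middle, since projections create false overlap.
2. Subtract background from each channel, measured in a cell-free area.
3. Outline each cell with condition labels hidden, ideally using a membrane marker or transmitted light. Shrink the outline by about 0.5 µm using Enlarge with a negative value, then combine the two outlines with XOR in the ROI Manager. Omit stretches where the patch touches the edge.
4. Run Coloc 2 or BIOP JACoP on that band, using unthresholded Pearson's correlation as your main measure because it tolerates brightness differences fairly well. For the fraction of Gag overlapping tetherin, add Manders' coefficients with the same automatic threshold method throughout.
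5. Establish chance overlap, since any two membrane proteins will correlate at the edge. Straighten the band, shift one channel along it by 1 to 2 µm, and check that the correlation drops.

Plot each cell's score against its Gag intensity to see whether expression is driving the result, and check single-label controls for bleed-through. If Gag forms distinct puncta, a good alternative is to compare tetherin intensity in those spots with the neighbouring membrane, which works especially well on the flat bottom surface.

For statistics, average the cells within each independent transfection and compare those means across at least three experiments, using a paired t-test for two conditions run side by side, or repeated-measures ANOVA for more. Show individual cells coloured by experiment, with the means on top. If your twenty cells came from one transfection, that is n = 1, and two more repeats will help far more than extra cells.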